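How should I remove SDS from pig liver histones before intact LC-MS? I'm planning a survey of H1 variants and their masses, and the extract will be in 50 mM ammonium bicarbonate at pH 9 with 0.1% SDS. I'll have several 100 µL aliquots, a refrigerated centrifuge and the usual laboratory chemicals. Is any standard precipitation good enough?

Most people would reach for acetone, but with calf thymus histones in that buffer it leaves H1 undetectable and adds +98 Da satellites. The evidence is scant, and pig liver may differ.

Trichloroacetic acid (TCA) retains H1, though it inflates its share. Add 33 µL of 100% (w/v) TCA dropwise per aliquot, leave on ice for 30 minutes, centrifuge, wash twice with ice-cold acetone and air-dry. Use TCA for your survey unless splitting an aliquot between the two methods shows, by gel and intact mass, that acetone returns your H1 without satellites.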